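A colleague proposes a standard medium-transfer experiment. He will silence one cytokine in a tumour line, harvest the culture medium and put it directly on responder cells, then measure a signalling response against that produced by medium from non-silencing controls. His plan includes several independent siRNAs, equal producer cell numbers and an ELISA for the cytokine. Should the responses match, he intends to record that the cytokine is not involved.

The controls are sound, but the plan needs diluted media before it can support that conclusion. An ELISA shows that the cytokine fell, yet the responders may not register the fall in full-strength medium.

He should test all the media both as harvested and at a shared dilution, beginning with 1:20, alongside a serum-free baseline. That dilution reveals the effect of IL-8 knockdown in U87 medium on brain endothelial cells. Whether other systems need dilution has not been established, but it costs only a few wells, so he should include it and present both comparisons.

A clear reduction with undiluted medium would answer his question. A reduction only after dilution would mean continuing at that dilution and replacing the cytokine with recombinant protein, up to its level in diluted control medium. Recovery to the control response would then tie the gap to that cytokine at that dose.

If both comparisons are flat, he should first try finding a dilution at which the control response is only partial. If the media still match there, he should test the cytokine with a neutralising antibody.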